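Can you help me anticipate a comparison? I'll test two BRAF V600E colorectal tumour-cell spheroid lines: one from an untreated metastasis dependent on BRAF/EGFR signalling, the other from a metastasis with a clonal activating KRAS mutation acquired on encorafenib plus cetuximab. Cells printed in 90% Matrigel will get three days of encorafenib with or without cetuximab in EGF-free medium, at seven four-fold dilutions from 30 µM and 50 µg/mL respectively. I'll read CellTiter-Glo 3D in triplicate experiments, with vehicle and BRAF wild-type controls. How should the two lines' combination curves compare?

The EGF-free medium stands out, because cetuximab needs EGFR activity to block. That should be fine here. Colorectal tumour cells supply their own ligands, such as amphiregulin and TGF-α, and BRAF inhibition releases the feedback restraining EGFR signalling. Omitting EGF also removes a competitor for cetuximab binding.

The untreated line should therefore be clearly more sensitive to the combination, with a lower IC50, a deeper fall in ATP signal and a smaller area under the viability curve. Cetuximab should improve on encorafenib alone by suppressing the ERK rebound. In the resistant line, mutant KRAS acts downstream of EGFR and drives RAF dimers that encorafenib inhibits poorly. Expect a flatter, right-shifted curve, closer to the BRAF wild-type control's encorafenib response, with little gain from cetuximab.

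Your series reaches about 7 nM encorafenib, and separation should be clearest from roughly tens of nanomolar to low micromolar. The curves may converge at 30 µM through off-target effects, and the sensitive line may plateau above zero because much of a three-day response is growth arrest.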